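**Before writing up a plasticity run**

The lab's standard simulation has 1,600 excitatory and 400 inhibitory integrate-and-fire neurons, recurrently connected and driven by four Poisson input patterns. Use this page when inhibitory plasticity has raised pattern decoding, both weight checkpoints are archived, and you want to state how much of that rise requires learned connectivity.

Shuffling weights is the usual first move, but it can leave strongly driven neurons under-inhibited, making a collapse inconclusive.

1. Redraw weights from the initial distribution, so nothing learned carries over.
2. Scale inhibition to the trained inhibition-to-excitation ratio and freeze it, because this alone can recover nearly all the gain.
3. Verify that firing statistics resemble the trained network's, since differing regimes confound the comparison.
4. Retrain readouts and compare held-out accuracy. Only the trained network's remaining lead over this control supports learned connectivity on this task.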